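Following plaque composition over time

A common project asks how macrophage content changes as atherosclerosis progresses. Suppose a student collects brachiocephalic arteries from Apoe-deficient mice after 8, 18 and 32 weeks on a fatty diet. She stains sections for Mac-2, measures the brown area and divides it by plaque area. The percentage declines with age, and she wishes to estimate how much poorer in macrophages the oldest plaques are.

Such percentages arise from two quantities multiplied together: the abundance of macrophages and the share that express galectin-3, the Mac-2 antigen. That share tends to slide from a majority in young lesions to a minority in advanced ones. Her curve could therefore fall even if macrophage content stayed constant.

To separate the two, she should plot CD68 as the measure of total content. On three to five sections per mouse, stained for CD68, galectin-3 and nuclei, she should also count all plaque cells carrying CD68 and find the fraction, f, that carry galectin-3 as well. A second plot of f describes phenotype. As a check only, the late-to-early macrophage ratio should be near the Mac-2 ratio × f(early)/f(late).

Published fractions are too uncertain, and potentially too dependent on staining conditions, to replace her own. She should also examine overlap with smooth muscle actin, since some CD68-positive cells derive from smooth muscle, though identifying them all requires lineage tracing. Mac-2 alone suffices only across stages where f is demonstrably high and alike.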